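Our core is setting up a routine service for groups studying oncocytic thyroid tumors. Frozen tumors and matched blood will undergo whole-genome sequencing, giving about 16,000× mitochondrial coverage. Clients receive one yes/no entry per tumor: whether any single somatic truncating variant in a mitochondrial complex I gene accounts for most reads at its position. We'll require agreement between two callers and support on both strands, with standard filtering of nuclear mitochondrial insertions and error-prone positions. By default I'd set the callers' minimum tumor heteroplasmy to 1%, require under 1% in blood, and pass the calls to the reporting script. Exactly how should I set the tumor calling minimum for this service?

We can start from what the client receives, which is a yes only when one somatic truncating variant exceeds 50% of the reads at its position. The calling minimum matters only if changing it can move a tumor across that line.

Suppose we set it at 1%, 5% or 20%. A variant at 80% passes every time and gives a yes. A variant at 3% is called under only one setting, but gives a no under all three. Since the rule concerns a single variant, low-level calls cannot add up to a positive. At 16,000× coverage, the sampling error near 50% is about 0.4 percentage points, so any minimum well below half leaves plenty of room.

Next we ask how an entry could still be wrong. Sequencing noise and residual nuclear insertions can produce calls around 1%, but they are very unlikely to supply a majority of reads at this depth, especially after filtering and agreement between two callers. Normal tissue can dilute a true mutation, although oncocytic cells are packed with mitochondria, and the service explicitly reports on the fraction of reads. No calling minimum would alter that dilution.

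The closest concern is that many truncating complex I mutations are frameshifts in short homopolymers, where a mask or slippage in the blood reads might remove a real call. However, the most troublesome tracts lie in the control region, and we would expect background in the short coding runs usually to stay below 1% with standard short-read sequencing. Those filters also act identically wherever we put the tumor minimum.

We are left with essentially no risk that tuning this setting within a sensible range would change a client's result. We keep the 1% default and pass the calls to the reporting script as planned.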